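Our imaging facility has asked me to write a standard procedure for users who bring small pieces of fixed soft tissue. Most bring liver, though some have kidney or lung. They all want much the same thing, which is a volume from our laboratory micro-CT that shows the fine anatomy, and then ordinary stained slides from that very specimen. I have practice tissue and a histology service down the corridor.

A single recipe is tempting, but a scanner that does well on lung may show little in liver, and other facilities' results disagree. My procedure needs a local test for each tissue.

The default will be unstained paraffin, which can reach cellular detail. I'll require small-diameter cores, scans lasting hours to days, drift correction and phase retrieval. Users will then compare pilot slices with stained sections of that core.

Only poor contrast will send them on to freeze-drying, which reveals liver microanatomy because protein differs much more from air than from wax. The order will be formaldehyde, acetic acid, phosphate-buffered saline, ultrapure water, ethanol, snap-freezing and lyophilisation. I'll leave out eosin, as heavy staining restricts later work. Samples get scanned dry in a rigid, closed mount, then rehydrated and embedded, after which H&E and immunostaining remain possible.

The booking form should state that architecture is mostly conserved, but lengths may drop by a third and volumes to about 30%. Since the drying evidence is modest and confined to liver, users must measure their pieces and validate each organ and antibody against conventional processing.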